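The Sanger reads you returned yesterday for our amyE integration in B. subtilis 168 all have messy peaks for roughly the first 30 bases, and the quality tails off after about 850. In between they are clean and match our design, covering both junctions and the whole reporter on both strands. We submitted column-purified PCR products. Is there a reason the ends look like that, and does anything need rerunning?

Nothing needs rerunning. Both features are normal for Sanger sequencing, and clean, matching reads on both strands across the reporter and both junctions confirm the sequence of your construct.

The first 20 to 40 bases are messy because the shortest fragments separate irregularly in the capillary and are partly lost during cleanup. At the far end, long fragments differing by one base become harder to resolve and the signal weakens, so the peaks broaden and merge. About 850 bases is a good read, and your column purification did its job.

Trim the poor ends, keep the original trace files with the alignment, and freeze the verified clone. If you ever need bases close to a read's start, place the primer 50 to 100 bases upstream of them.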